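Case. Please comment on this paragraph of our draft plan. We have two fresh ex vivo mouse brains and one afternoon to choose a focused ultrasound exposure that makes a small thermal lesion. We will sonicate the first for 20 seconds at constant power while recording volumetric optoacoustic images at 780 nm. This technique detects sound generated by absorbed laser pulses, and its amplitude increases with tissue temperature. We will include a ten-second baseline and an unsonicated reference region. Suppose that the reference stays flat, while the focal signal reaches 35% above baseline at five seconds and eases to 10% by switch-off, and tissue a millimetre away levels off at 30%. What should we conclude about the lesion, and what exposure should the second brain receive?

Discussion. My first temptation is to read amplitude as temperature, so that the focus warmed, cooled and perhaps needs a longer exposure. But that requires the tissue to keep converting light into sound in the same way throughout, and making a lesion changes the tissue.

Could the focus really have cooled? Power is constant, and an excised brain has no blood flow to increase. Heat diffuses a millimetre in a few seconds, so losing most of the focal heating should pull the neighbouring signal down well before switch-off. Instead it holds at 30%. That also argues against lost coupling, while the flat reference disposes of laser drift. Bubbles or movement could displace the heating, but I would then expect a new hot spot, and none is described.

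So the centre is probably still hot and giving less signal. Coagulation could do that. I know it increases optical scattering, which could reduce the light reaching the core, and it changes thermoelastic properties too. It often raises optoacoustic amplitude, though, so the direction alone proves little. What persuades me is a reversal confined to the most strongly heated place.

Was it hot enough? With a water-like response, 35% might mean only ten to twenty degrees of warming, too little for rapid coagulation from room temperature. However, a small hot core could be averaged with cooler surroundings. The surviving rival is that heating changes sound speed and reversibly blurs the focus. That effect would vanish on cooling, whereas coagulation would remain, so cutting the first brain can settle the matter before we spend the second.

I think a lesion probably began at about five seconds and developed over the remaining fifteen, although these curves cannot give its size. I would let the first brain cool and slice through the focus, looking for an opaque spot. Provided it is there, the second should receive the same power for about six to seven seconds, stopping just after its focal signal turns down. The fall to 10% is no reason to increase the exposure.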